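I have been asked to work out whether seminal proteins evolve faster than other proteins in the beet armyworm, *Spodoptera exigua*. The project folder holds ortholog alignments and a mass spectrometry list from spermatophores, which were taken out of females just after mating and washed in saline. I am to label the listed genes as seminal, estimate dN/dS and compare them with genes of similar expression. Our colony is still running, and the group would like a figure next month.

Everything downstream rests on that label. These spermatophores formed against female tissue, so I could be averaging her genes in with his, and I cannot say how many. Dropping whatever occurs in virgin females is no cure, because I would lose shared proteins that he really transfers.

My first thought was that dissection is unavoidable, since interrupting a mating would leave half a spermatophore. That is wrong for this moth. Once he has started, he completes it without her.

So I need a better list before any rates. I will pair virgins after lights-off, gently remove each female five minutes into copulation, and leave the male in a clean cup until he finishes. A few practice pairs should tell me the waiting time and yield, with freshly dissected specimens as my standard for completeness.

His own proteases can still cleave proteins, so I will snap-freeze promptly, extract with inhibitors and search semi-tryptically.

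Whether external spermatophores match natural ones across the proteome is untested. I will check mine against the old list and virgin tracts from each sex, then calculate dN/dS with and without the doubtful genes.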